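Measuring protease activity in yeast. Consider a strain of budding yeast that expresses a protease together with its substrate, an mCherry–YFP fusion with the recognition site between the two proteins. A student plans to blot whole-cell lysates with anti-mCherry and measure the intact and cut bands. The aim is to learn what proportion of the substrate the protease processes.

The answer may depend on which half is probed. In virus-particle lysates, such reporters appear several-fold less cleaved by anti-mCherry than by anti-GFP, and a transfer-free release assay favours the higher value. Whether yeast lysates behave likewise is not established. Therefore, probe duplicate lanes of a partly cleaved sample with the two antibodies, and compare product/(product + uncleaved) at unsaturated exposures. A much lower mCherry value reveals the same discrepancy. Reserve the mCherry ratio for broad trends, and consult both the YFP half and a transfer-free assay before judging processing inefficient.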